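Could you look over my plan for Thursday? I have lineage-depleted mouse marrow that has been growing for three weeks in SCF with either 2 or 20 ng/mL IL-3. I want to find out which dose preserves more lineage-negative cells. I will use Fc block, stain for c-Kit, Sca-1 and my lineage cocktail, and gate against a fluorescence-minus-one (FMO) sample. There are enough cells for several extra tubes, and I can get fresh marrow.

Spend those extra cells on isotype controls. Three weeks with IL-3 is long enough for mast cells to take over, and their nonspecific antibody uptake makes a diffuse, weakly stained population. With no cocktail in it, your FMO would put the threshold too low, perhaps distorting the two doses unequally.

Before Thursday, titrate heparin. You want the minimum that lowers isotype staining to about FMO level while preserving fresh marrow positives. Add FcεRIα on a free channel, and make sure you cover CD11b and Gr-1.

On the day, give each IL-3 dose a full stain, an FMO, and a tube with everything present except that isotype controls replace the cocktail, matching its isotypes, fluorochromes and concentrations. Block all three with heparin and Fc block together. Put the threshold above that isotype tube's weak population, making sure fresh marrow positives lie beyond it.

Support for this is only qualitative, so also run an isotype without heparin and see whether its FcεRIα-positive cells stain more strongly. Compare your doses separately for FcεRIα-positive and FcεRIα-negative lineage-negative cells, as the progenitors are among the latter.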